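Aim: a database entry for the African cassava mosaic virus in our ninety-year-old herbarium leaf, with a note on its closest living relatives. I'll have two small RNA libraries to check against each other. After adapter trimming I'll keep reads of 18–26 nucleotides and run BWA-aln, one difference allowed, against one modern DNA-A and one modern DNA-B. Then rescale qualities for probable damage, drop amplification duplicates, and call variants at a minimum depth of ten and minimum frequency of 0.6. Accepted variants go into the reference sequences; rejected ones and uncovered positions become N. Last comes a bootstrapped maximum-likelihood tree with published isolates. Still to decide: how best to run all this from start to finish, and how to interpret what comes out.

Allowing one difference loses reads wherever the old virus departs sharply from the reference. At a plausible 3–5% divergence, though, roughly 70–85% of 21-nucleotide reads still map, and uncovered patches become N, so they cannot masquerade as modern sequence. That costs some resolution but is unlikely to change the closest relatives.

Run each library through Cutadapt, BWA-aln, mapDamage rescaling, deduplication and variant calling as planned. Confirm agreement, then merge. Align DNA-A and DNA-B separately with published isolates in MAFFT, and run IQ-TREE with 1,000 bootstraps. Deposit both sequences with voucher details, depth and percentage N, naming each component's well-supported sister group as its closest sampled living relatives.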